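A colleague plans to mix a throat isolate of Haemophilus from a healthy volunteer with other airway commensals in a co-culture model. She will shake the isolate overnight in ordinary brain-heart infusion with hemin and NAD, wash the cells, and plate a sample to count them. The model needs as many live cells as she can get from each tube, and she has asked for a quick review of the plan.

The plan should include a choice of starting pH. The laboratory strain H. influenzae Rd KW20, shaken in this medium, yields about four times as many live cells at 18 hours from pH 9.0 as from pH 7.5. Her isolate may benefit too, but that needs checking before she relies on it.

She can titrate cooled, autoclaved broth to pH 9.0 with NaOH, prepare a second portion at pH 7.5, and filter-sterilize both. Hemin (10 µg/ml) and NAD (2 µg/ml) go in just before use, since alkali degrades NAD. On three separate days, she should inoculate the two broths equally and measure viable counts and pH in early stationary phase and at harvest. Turbidity cannot settle the choice, as dead cells contribute to it.

If there is no gain, or the alkaline start disturbs the co-culture, she should keep her usual broth and harvest sooner if counts drop overnight. If pH 9.0 consistently gives more colonies at harvest and the model behaves normally, she should switch to it.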